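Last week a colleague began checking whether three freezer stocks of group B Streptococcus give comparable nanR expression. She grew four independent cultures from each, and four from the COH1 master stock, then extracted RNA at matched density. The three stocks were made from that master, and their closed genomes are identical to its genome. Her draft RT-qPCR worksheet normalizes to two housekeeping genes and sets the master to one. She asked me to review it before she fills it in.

Bacteria with the same core genome can express a gene differently when they carry different restriction-modification systems. For nanR, this arises when BM110 is used to represent CC17 isolates. Roughly nine-tenths of them have SagCOH1II, which obstructs transformation and boosts nanR through methylation, whereas BM110 lacks it and gives an unusually low baseline.

Her stocks, though, descend from the calibrator and match its entire genome. They have the same systems, so that bias cannot enter. Carriage PCRs, protection digests and an extra calibrator would add nothing. Her design is sound, and she should complete it in the standard way.

1. Check that the no-template wells are clean and that controls without reverse transcriptase show negligible genomic DNA.
2. Use a dilution series of pooled cDNA to verify that all three assays are close to full efficiency, and select an input within their linear ranges.
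3. Confirm that the housekeeping genes are steady across stocks. Spread each stock's cultures across plates if more than one plate is needed, with master samples on each.
4. Average the technical replicates. For every culture, calculate ΔCq as the nanR Cq minus the mean of the two housekeeping Cq values.
5. Subtract the master's mean ΔCq from each stock's mean to obtain ΔΔCq, and convert it to relative expression with 2^(−ΔΔCq).
6. Calculate confidence intervals before that conversion, using the four cultures as replicates. Compare the converted intervals with a tolerance chosen beforehand, since a nonsignificant difference alone does not establish that stocks are interchangeable.

Ratios near one are the reasonable expectation. If a stock falls outside her tolerance, she should examine harvest timing and RNA quality, then repeat it from fresh cultures. I approved the worksheet with the COH1 master as its calibrator.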